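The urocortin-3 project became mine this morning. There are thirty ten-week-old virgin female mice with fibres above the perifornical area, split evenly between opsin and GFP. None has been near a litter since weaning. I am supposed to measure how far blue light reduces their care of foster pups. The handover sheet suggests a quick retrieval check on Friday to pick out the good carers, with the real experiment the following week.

Friday's check worries me, because it is also a parenting lesson. One encounter without stimulation can establish care that these neurons no longer suppress. I could end up selecting good carers and erasing my effect in the same afternoon.

I will spend Friday on tether habituation without pups, then run laser ON, OFF, ON on consecutive days, treating GFP mice identically. Each test will use two pups aged one to four days, placed opposite the nest and removed five minutes after first snout contact, or immediately if one is bitten.

I will record retrieval, latency, nest time with pups and investigation bouts, keeping non-retrievers with censored latencies. My main test is the group-by-session interaction. Controls should keep improving while opsin females slip in the second ON session, so a dull first day is no reason to quit.

I also need to check locomotion, histology and any lingering deficit during OFF. Support for this ordering is limited, and it will not tell me whether suppression is acute or cumulative.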